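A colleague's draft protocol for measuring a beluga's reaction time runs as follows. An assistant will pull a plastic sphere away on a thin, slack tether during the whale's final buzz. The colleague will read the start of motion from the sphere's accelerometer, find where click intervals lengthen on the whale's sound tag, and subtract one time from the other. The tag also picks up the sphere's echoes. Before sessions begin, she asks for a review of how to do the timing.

The essential step is to synchronise the accelerometer with the tag and see when the whale's echoes changed. In harbour porpoise work, a sphere's accelerometer can lead the echo range reversal by about 100 ms, enough to double the latency. That evidence is thin, and for a beluga it is a risk to measure. The lead may come from tightening and rotation that barely alter the echo, or from detectable movement as the sphere speeds up. Her subtraction could therefore run long, while timing from reversal could run short.

I would revise the protocol this way.

1. Bandpass the synchronised audio to suit this whale's clicks, since the 100–250 kHz recipe is for porpoises. Take the Hilbert envelope and stack click-aligned segments into an echogram.
2. Keep pulls in which the sphere exceeds the whale's approach speed, producing a V-shaped trace.
3. Mark accelerometer onset, the first departure of echo range or level from trend, and the V's apex. Compare them over 10–20 pulls.
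4. Set the apex to zero. In 50 ms bins within 500 ms of it, calculate the proportion of inter-click interval changes that are positive.
5. Estimate chance with 1,000 random trial pairings, applying one trial's delay from buzz start to apex to the other's buzz.
6. Take as the response the first bin where the observed proportion beats the randomised one in more than 95% of comparisons.
7. If the lead is large, add a few trials that only take up slack. If they draw more responses than no-pull trials, remove that cue or report a range.

She should publish the delay from all three marks. Provided the whale ignores slack take-up, she should headline the apex value and state the lead if the echo stays on trend until just before the apex. If it departs well before, she should headline the delay from that departure.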